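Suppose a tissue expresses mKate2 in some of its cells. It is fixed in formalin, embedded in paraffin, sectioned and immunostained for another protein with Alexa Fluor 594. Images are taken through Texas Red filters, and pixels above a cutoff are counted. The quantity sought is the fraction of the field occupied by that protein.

Let S be the stained fraction. Because mKate2 can stay fluorescent through processing and passes the same filters, it supplies its own above-threshold fraction, R. With overlap O, and ignoring autofluorescence:

Measured fraction = S + R − O.

Since O cannot exceed R, any error is upward. If S is 10%, R is 20% and nothing overlaps, the answer triples.

Recovering S reliably means making R negligible. Therefore move the stain to Alexa Fluor 647, and verify that a dewaxed, DAPI-only reporter section scores almost zero there, as matched reporter-negative tissue should.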